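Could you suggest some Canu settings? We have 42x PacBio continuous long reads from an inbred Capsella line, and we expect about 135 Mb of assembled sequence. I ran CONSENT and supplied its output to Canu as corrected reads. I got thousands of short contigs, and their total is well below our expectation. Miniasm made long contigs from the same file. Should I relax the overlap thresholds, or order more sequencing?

The telling detail is that Canu received CONSENT output and so skipped its own correction. For a genome like yours, that swap can leave contigs of tens of kilobases and about a third of the sequence missing. Your long miniasm contigs argue against a shortage of data, but they do not show that the file suits Canu.

1. Before changing thresholds or buying reads, rerun Canu from the raw reads through correction, trimming and assembly. This matters most. Leftover errors may be failing its stricter filters, but that explanation is untested, as is relaxing them.
2. Assemble the raw reads with miniasm too, and polish the result. Correction sometimes costs miniasm contiguity, so your present draft may not be its best.
3. For every draft, sum all contigs and then just those above 50 kb. Both sums should approach 135 Mb.
4. Compare base accuracy, plus NGA50 and misassemblies if you have a close reference.

This failure has been characterized on little real data, so treat the rerun as your check on the diagnosis. Keep miniasm if it still comes out ahead.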